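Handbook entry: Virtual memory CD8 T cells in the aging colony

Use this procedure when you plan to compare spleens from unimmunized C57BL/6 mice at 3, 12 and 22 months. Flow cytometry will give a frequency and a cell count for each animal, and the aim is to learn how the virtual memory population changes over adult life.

1. Add anti-Ly49C/F/I/H in its own channel, because the standard gate includes Ly49+ cells that age differently and can distort the trend.
2. Pilot a few mice per age, since results differ between labs. Use more at 22 months, when animals vary widely.
3. Gate live singlet CD8 T cells, then CD44hi CD122hi CD49dlo cells. Compare ages with and without the Ly49+ cells to expose their contribution.
4. If the answer changes materially, split every group and report both fractions and the total. Otherwise, keep the standard gate for these counts.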